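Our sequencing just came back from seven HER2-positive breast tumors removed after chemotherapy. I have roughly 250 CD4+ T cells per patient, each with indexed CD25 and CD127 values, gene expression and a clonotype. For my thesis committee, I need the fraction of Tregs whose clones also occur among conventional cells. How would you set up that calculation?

Most people would count every CD127+ cell as conventional, but that can inflate your fraction. In breast tumors, CD25+CD127+ cells can be activated, Treg-like and heavily involved in Treg clone sharing. Give them their own category. For each patient, divide the number of CD25+CD127-low cells whose clonotype appears among CD25-negative cells by all CD25+CD127-low cells. Repeat for clonotypes appearing among double-positive cells, and present both fractions, noting clones found in all three groups. Few tumors underpin this expectation, so verify it by comparing FOXP3, CCR8, LAYN and CTLA4 across each patient's groups.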